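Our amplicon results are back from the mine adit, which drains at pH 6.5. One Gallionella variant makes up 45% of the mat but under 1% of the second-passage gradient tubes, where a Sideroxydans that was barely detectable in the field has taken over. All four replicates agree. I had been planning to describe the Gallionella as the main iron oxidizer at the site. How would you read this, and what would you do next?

I'd read this as selection by the gradient tubes, and your Gallionella is still the best candidate for the main iron oxidizer. Two passages are plenty for a rare, faster grower to take over. Four agreeing replicates show that the selection is reproducible, but say little about activity in the adit. The tubes may differ from the site in temperature, oxygen, iron supply or sulfide, and some Sideroxydans can also use reduced sulfur, which could help them over FeS.

Abundance alone doesn't establish activity, though. For now I'd write that Gallionella was "the most abundant putative iron oxidizer in the mat", and report the Sideroxydans as the organism favoured in culture. It remains possible that some of the 45% is DNA from older, inactive mat, or is inflated by primer bias or rRNA gene copy number.

The quickest check is microscopy of any mat you have left. Abundant twisted stalks would support a large Gallionella contribution, since known Sideroxydans don't make them, although their absence wouldn't rule it out. I'd also sequence any saved inoculum and first passage, and pair that with qPCR. If Gallionella copies rose while its share fell, it was outgrown. If they never rose, suspect handling or the medium.

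Next, I'd sample the fresh surface and older interior separately at three or more spots, recording oxygen, Fe(II) and temperature, and preserving material on site for RNA and FISH. Leave glass slides in the flow for a few days to see who colonizes new oxide. If Gallionella dominates those and the transcripts of the iron oxidation gene cyc2, assigned using a metagenome, your original claim is well supported. If Sideroxydans contributes heavily, describe them as sharing the role.

To culture the Gallionella, go straight from fresh mat to dilution to extinction, where its numbers give it the advantage. Use filtered adit water at site temperature over an iron carbonate plug, and screen the most dilute positives first.

If the mat sits well above about 25 µM oxygen, a semisolid band may supply too little oxygen and Fe(II), so run a liquid series too, with air above. Set a slanted FeS plug on a plain agarose base, leaving a bare shelf beside it so sinking cells can land clear of the nearly anoxic FeS. Aim for adit oxygen and Fe(II) levels at that shelf. This may still favour another lineage, so check for your variant by sequencing.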